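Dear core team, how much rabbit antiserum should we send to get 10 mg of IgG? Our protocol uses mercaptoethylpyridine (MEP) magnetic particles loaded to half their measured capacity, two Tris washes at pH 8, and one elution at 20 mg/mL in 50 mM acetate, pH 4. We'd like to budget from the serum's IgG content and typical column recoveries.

Overloading would be most people's first question, but at half capacity you have room to spare.

We're less comfortable using recoveries obtained under flow to budget for a closed tube. A column keeps sweeping product away, while a dense suspension settles at a balance that can favour the solid. Your elution could release under a fifth, so you would need over 50 mg bound and would send far too little serum.

Acetate strength and particle concentration can govern this step more than acidifying below pH 4 does. At 20 mg/mL, 0.5 M acetate can release about 75%, so around 14 mg bound would do, although roughly a quarter of the eluted protein would be contaminants.

Labs don't all see the same behaviour, so please send a small pilot sample first. We'll compare 0.05 to 1 M acetate at pH 4 for ten minutes at your loading, using an IgG assay and a gel for albumin. Pick the weakest adequate buffer, and divide 10 mg by its yield per millilitre of serum to size the shipment.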